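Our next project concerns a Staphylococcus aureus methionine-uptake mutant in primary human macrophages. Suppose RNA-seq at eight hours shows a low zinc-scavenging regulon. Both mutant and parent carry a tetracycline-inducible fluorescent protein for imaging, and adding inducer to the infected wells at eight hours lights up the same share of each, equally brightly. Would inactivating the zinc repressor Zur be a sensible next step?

Yes. A low regulon misleads when an uptake mutant has become broadly unable to induce genes in the host, which normal ribosomal and stringent-response transcripts cannot exclude. Your imaging already answers that concern, because the mutant turns on an unrelated gene as well as its parent does, in the same cells at the sampling time.

Inactivate Zur in both backgrounds and measure a target transcript in culture and in macrophages. If the intracellular gap closes, follow up Zur-dependent regulation, including local zinc availability. If it persists despite derepression in culture, look at other regulators.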